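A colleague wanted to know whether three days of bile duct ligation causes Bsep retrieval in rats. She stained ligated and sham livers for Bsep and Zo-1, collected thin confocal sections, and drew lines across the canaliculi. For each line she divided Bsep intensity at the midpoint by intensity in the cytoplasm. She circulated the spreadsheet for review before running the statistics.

Move the measuring window before testing anything. The midpoint can land on lumen or microvilli, which probably explains why it blunts group differences. Use lines with two resolved, nearly equal Zo-1 peaks, since these mark in-focus membrane. Adding both sides, total Bsep in 0.5 µm windows centered on the peaks (M), the next 0.5 µm outward (N), and 1 µm windows farther into the cytoplasm (F). Discard the center and compare M/(N + F) between groups, rat by rat. Retrieval lowers it. Confirm that the shams agree with one another.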